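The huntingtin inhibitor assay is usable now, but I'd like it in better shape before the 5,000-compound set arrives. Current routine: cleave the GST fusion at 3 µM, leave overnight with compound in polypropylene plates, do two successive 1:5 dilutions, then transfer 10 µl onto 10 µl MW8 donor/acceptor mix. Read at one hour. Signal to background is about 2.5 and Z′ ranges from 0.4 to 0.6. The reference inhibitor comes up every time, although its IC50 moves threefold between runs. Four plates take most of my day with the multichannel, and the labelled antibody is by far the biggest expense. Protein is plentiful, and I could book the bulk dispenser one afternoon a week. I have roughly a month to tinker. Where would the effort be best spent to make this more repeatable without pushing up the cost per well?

First, try diluting less. Your wells hold at most 60 nM monomer equivalent, and MW8 TR-FRET typically needs tens of nanomolar just to clear the blank. That probably explains the small window and may add to the IC50 scatter. The limit varies between setups, so titrate the finished reaction twofold from 1.5 µM to about 20 nM final and work high in the proportional region. Suspect a hook only if dilution raises the signal. Then cross-titrate donor and acceptor, compare one hour with overnight, and try 5 µl plus 5 µl in low-volume plates to halve antibody use.

Put the next effort into aggregation, since variable cleavage and nucleation also shift IC50s. Make one protein batch for the whole screen, freeze single-use aliquots and spin each hard before use. Fix the protease lot, temperature, DMSO and timing, and confirm cleavage on a gel. Then run a time course and stop just before the plateau, because slowed reactions catch up afterwards. If the lag still wanders, try 1 to 2% sonicated seeds from one frozen batch, accepting that this favours elongation inhibitors.

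For labour, a single 1:5 dilution gives 300 nM final and saves a step. Mix well first because fibrils settle. More compound will carry over, so check hits for interference by adding them to finished aggregates. Use the dispenser for protein and for prefilling diluent plates, but keep antibody on the multichannel unless the dead volume is small.

Keep the last week for three independent runs with 16 wells of each control per plate and a reference curve. Z′ consistently above 0.5 and IC50s within twofold are good enough to start your sixteen or so 384-well plates.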